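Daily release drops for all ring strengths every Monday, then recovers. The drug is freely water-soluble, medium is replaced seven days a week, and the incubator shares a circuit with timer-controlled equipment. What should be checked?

Check first whether the incubator loses heat or shaking over the weekend. Monday's sample reflects the preceding 24 hours, and the timer may be cutting power or switching a heavy load. Read its schedule, then log power and the temperature in a dummy flask from Friday to Tuesday. Cooling matters more than agitation for a freely soluble drug. A weekend on an independent circuit should confirm and cure it.

If conditions hold steady, check actual sampling times, because a late Sunday change shortens Monday's interval. A high Sunday result is the clue, and dividing by elapsed hours corrects it. Also ask whether weekend staff use cold medium or different volumes.

Keep the affected results, flagged with the cause.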